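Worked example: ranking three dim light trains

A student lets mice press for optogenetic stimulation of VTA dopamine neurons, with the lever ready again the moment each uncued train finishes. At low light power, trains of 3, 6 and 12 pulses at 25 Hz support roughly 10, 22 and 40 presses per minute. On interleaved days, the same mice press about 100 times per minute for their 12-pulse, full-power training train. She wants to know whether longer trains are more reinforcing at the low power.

Press rates can mislead when continuously available trains all drive an animal near its top speed. Unequal rewards then look alike, and a lockout of about 1 s after train offset can separate them. That remedy needs a local pilot, because laboratories disagree about how long a wait animals will tolerate.

Here, however, the mice can press 100 times per minute, and the best test train draws less than half of that. The rates have room to rise and are already spread apart. The student should keep her schedule and analyze it in the ordinary way.

She takes each mouse's press count from an equal period of stable responding, such as the last five minutes at each train length. She square-root transforms the counts, runs a repeated-measures analysis with pulse number as the factor, and reports paired differences with confidence intervals. As usual, she confirms that presses made during stimulation do not account for the whole effect. A reliable increase means that longer trains are more reinforcing at this power.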